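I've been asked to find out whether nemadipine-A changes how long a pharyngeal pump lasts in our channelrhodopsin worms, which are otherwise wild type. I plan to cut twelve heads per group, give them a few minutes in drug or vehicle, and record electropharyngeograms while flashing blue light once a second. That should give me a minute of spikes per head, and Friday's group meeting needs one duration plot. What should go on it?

E-to-R alone won't do. This drug lengthens filmed contractions in paced wild-type worms, yet that interval can look unchanged in briefly treated heads. R marks corpus repolarization, while the terminal bulb finishes later, at the small r spike. Limited evidence suggests E-to-r catches the lengthening. Labs get different results, so I'll check our traces, marking E, R and r blind on the same pumps. If R-to-r changes, I'll plot both intervals, and if it holds steady, I'll keep E-to-R. If r is mostly unreadable, I'll film the grinder before calling duration unchanged.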